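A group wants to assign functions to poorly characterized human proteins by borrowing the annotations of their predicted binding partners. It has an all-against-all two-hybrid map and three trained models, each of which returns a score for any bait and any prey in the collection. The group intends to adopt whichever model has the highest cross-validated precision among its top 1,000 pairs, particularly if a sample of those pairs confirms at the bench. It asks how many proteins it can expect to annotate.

Question 1. Can that precision be used to forecast the annotation yield?

Not until the self-pairs in each list are counted. Self-interactions are far denser than interactions between different proteins, so a model can score well by predicting homodimers. A protein of unknown function has no annotation to borrow from itself.

Question 2. Would bench confirmation, or broad protein coverage, settle the matter?

Neither would. Homodimers are real and pass fresh assays, and 1,000 self-pairs cover 1,000 proteins without supplying one partner. Split the confirmations by pair type. A model with few tested pairs of different proteins is still unvalidated for this job.

Question 3. How should the group choose a model and make its forecast?

Delete self-pairs and training pairs from the candidates, and self-interactions from the held-out positives. Exclude each protein from its own partner ranking. Select a new top 1,000, compare precision, and assay a sample. Base the forecast on the uncharacterized proteins linked to annotated partners in that list, allowing for its confirmation rate. Report homodimer prediction separately.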